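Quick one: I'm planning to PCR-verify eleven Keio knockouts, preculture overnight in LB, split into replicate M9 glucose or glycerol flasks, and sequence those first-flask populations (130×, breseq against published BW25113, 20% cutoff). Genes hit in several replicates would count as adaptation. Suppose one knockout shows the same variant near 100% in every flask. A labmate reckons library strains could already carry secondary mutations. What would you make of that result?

What stands out is that it's the identical variant, already near 100%, in the very first flask. Independent adaptation usually gives different mutations in the same gene, at different frequencies. One flask also allows only about seven to ten generations at typical dilutions, far too few for a new mutation to take over unless the parent can barely grow.

Your labmate's explanation is therefore much the likeliest. The replicates share a stock and an LB preculture, so they all inherit anything that arose during construction, storage or that overnight growth. PCR only checks the deletion, and breseq against published BW25113 will report inherited differences just like new ones. Neither 130× coverage nor the 20% cutoff separates them. Finding the variant in both glucose and glycerol fits inheritance too, and its absence from the other ten knockouts would just make it specific to that strain.

I wouldn't count it as parallel adaptation. Freeze some of each preculture, sequence it, and call changes against that ancestor. For this variant, Sanger sequencing of the stock and preculture is a quick check. If it's already dominant, it's background, though it could be an earlier suppressor of the deletion. If it's rare or undetectable, M9 may have enriched a shared pre-existing mutant, which is still only one mutational event. For independent replicates, start each from its own colony and preculture.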